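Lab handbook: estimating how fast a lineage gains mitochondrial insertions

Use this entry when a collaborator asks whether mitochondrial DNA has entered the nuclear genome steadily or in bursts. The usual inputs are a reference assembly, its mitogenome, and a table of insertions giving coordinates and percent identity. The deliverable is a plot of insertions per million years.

1. Retrieve each locus by its flanks from independent assemblies. Assembly can apparently overwrite old insertions with mitochondrial sequence, which could mimic a recent burst.
2. Compare identities against one doubled mitogenome, because presence alone validates no bases. Most will agree, but 98% in place of 90% makes an event about fivefold too young.
3. Rebuild copies that are several points high, or lack comparators, from flank-anchored long reads or amplicons, since these come from the nucleus.
4. Date and plot only corroborated sequences. List the remainder as unverified, because they may belong in much older bins.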